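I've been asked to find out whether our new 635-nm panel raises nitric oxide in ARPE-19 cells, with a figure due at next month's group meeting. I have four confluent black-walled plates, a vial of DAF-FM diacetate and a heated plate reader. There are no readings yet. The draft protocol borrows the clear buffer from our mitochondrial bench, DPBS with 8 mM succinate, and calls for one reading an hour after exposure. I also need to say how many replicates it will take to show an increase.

Before counting replicates, I need to settle what these cells will be burning. Once I remove their medium, the buffer is their only outside fuel, and that choice can set the sign of my answer. In succinate I should expect light to push the signal roughly a fifth below sham at one hour. In pyruvate I should expect a rise of around 15%, and with no substrate, nothing detectable. More replicates won't rescue a prediction that points the wrong way.

Pyruvate supplies NADH to complex I while succinate feeds complex II, which might explain it. I won't claim that, because pyruvate also scavenges peroxide and succinate enters intact cells poorly. The evidence covers just one line, wavelength and probe, so I'll check it here.

My default will be DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, present throughout exposure at 37°C. I have no grounds for substituting glucose or arginine.

Plate one will carry pyruvate, no substrate and the borrowed succinate buffer, each with lit wells and shams under foil. I'll include NO scavenger wells and illuminated cell-free dye to test specificity. An hour at 0.8 mW/cm² gives 2.88 J/cm².

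One reading is too few, since the difference may sag in the first quarter hour and recover near 90 minutes. I'll read immediately and keep going for six hours, taking production rates from slopes because the fluorescent product builds up.

For each buffer and time I'll compute 100 × (exposed − sham)/sham and plot the raw values alongside. Succinate shams could be several times dimmer, making small shifts look large.

The pyruvate wells will set the replicate number for a pyruvate experiment. After that I'll bracket 3 J/cm² by varying exposure time alone. If any run gives dim shams and a flat or negative response, I'll repeat it with fresh pyruvate before touching the panel.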